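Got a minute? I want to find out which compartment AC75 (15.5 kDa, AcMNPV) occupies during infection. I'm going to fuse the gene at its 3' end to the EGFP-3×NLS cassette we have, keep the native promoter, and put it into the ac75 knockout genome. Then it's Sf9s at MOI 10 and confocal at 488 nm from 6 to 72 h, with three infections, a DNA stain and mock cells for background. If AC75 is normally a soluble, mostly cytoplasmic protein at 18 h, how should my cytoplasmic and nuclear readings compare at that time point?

Let's draw the protein we would actually be making: 15.5 kDa of AC75, about 27 kDa of EGFP, and three nuclear localisation signals, for roughly 46 kDa in total. The confocal sees that whole fusion, so we need to ask which part decides where it goes.

Could EGFP itself bias the pattern? On its own it spreads through both cytoplasm and nucleus, with at most modest enrichment, so it would be unlikely to reverse a strongly cytoplasmic distribution.

The 3×NLS is a much bigger effect. It is designed to drive efficient importin-mediated import, and that machinery is working at 18 h, when the virus is bringing its own proteins into the nucleus. Import takes minutes, while a protein of this size leaks back out slowly. To stay cytoplasmic, the fusion would need a firm anchor or strong export, and we have assumed AC75 is soluble. The native promoter sets timing and amount without countering import, and neither mock cells nor the DNA stain would expose the artefact. Even rescue of the knockout wouldn't validate the distribution.

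So we should expect nuclear fluorescence well above cytoplasmic at 18 h, probably severalfold or more, even though native AC75 is mostly cytoplasmic. We would be measuring the tag's destination. Let's rebuild the fusion with EGFP lacking the NLS, check that it rescues the knockout and stays intact on a Western, and compare it with free EGFP. Immunostaining for native or small-epitope-tagged AC75 would give us an independent check.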